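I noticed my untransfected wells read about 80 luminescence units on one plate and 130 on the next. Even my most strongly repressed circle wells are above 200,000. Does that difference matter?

No, that difference doesn't matter. Your lowest signal is more than 1,500 times either background, and the 50-unit shift is at most 0.025% of that signal, far smaller than ordinary pipetting error. Readings of 80 and 130 are typical of variation near the instrument's floor, from detector noise, a faint glow from the plate or a little light from neighbouring wells.

Subtract each plate's own mean background if that is your routine, although it won't noticeably change the results. Then express repression relative to the unrepressed control on the same plate, which takes care of differences in transfection and substrate between runs.

Background would only deserve attention if it jumped into the thousands or your samples came within about tenfold of it. Leaving an empty column between the untransfected and brightest wells helps keep the blanks honest, but these plates are fine to analyse as they are.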